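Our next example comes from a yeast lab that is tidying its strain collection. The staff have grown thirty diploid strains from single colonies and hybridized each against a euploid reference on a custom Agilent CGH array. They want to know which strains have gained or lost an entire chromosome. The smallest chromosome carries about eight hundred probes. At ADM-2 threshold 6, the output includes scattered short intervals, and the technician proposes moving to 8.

Eight hundred probes lie under even the smallest event they care about. That matters because the score grows with the size of the shift times the square root of the probe count. Raising the threshold is costly when real variants cover two to five probes, since those often only scrape past 6. A whole chromosome at a single-copy ratio will score many times higher than 8. So the technician can go ahead. Raise the threshold, check that each shift runs the length of the chromosome, and record the karyotypes.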